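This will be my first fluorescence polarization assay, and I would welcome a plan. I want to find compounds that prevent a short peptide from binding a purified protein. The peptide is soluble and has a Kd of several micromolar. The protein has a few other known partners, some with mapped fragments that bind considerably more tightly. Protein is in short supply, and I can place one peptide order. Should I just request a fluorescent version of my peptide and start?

Look at those other partners before ordering. Your peptide would remain mostly free at economical protein concentrations, and adding more protein makes inhibitors seem weaker. It might also become insoluble when labeled.

Find out which partners share its site, using common key residues, interface mutations or interchangeable motifs. Label the tightest one likely to remain soluble, with its established boundaries, and order your own peptide unlabeled. If none shares the site, direct labeling remains reasonable.

Check the tracer's solubility and measure its Kd on a construct with an accessible site. For half binding, use a protein concentration of Kd plus half the total tracer.

Then titrate your unlabeled peptide to roughly twenty times its expected inhibition constant. A sigmoidal decline toward free-tracer polarization validates the substitution and becomes your positive control. Fit the complete competitive equilibrium for affinity, and cross-check without labels.

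Recheck conditions in plates with DMSO, and confirm hits against your actual partner by pull-down. Hits may block both partners, and you could miss compounds selective for yours.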